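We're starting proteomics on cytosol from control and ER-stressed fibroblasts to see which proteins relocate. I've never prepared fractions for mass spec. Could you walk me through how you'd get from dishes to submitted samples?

I'd use digitonin extraction, with four biological replicates of one 10 cm dish per condition. First, pilot 25 to 200 µg/mL in both conditions, choosing the lowest dose releasing LDH without BiP or PDI.

- Wash three times with cold PBS to remove serum.
- Extract for 10 minutes on ice in 1 mL of digitonin in 20 mM HEPES pH 7.4, 110 mM potassium acetate, 2 mM magnesium acetate and protease inhibitors.
- Spin at 1,000 g for 5 minutes, then 100,000 g for 30 minutes, leaving liquid above each pellet. The fast spin removes transport vesicles, whose cargo would otherwise look cytosolic.
- Blot for purity, including ERGIC-53, since BiP and PDI can miss these vesicles. Quantify by BCA and snap-freeze 20 to 50 µg.

Ask the facility beforehand about detergent cleanup, usually SP3 or S-Trap. Submit matched whole-cell lysates too, to distinguish relocation from changed abundance.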